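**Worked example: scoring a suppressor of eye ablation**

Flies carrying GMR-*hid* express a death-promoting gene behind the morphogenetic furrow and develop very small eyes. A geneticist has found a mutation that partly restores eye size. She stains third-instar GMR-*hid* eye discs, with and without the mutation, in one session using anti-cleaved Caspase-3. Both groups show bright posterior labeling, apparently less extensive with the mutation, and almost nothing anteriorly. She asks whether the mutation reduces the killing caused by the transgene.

The existing stain is suitable for this comparison. Marker choice becomes a concern when a nearly blank normal disc is used to argue that developmental apoptosis is rare, because anti-cleaved Caspase-3 may miss that death even while detecting induced death well. Such a claim calls for testing anti-cleaved Dcp-1 on one's own controls, with no guaranteed outcome, since findings in normal discs vary among laboratories.

Here, both genotypes carry GMR-*hid*. The death being measured is strongly induced and plainly labeled in each, and the dark anterior region does not enter the calculation.

Proceed in the ordinary way. Acquire confocal stacks at fixed settings that avoid saturation, and make maximum projections. With the genotypes concealed, outline the eye field behind the furrow and apply one threshold throughout. For each disc, divide the positive pixels within the outline by all pixels within it. Compare the groups, treating each larva as an independent sample. A lower fraction in the mutant supports suppression of Hid-induced apoptosis and should be reported as a reduction in labeled area.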